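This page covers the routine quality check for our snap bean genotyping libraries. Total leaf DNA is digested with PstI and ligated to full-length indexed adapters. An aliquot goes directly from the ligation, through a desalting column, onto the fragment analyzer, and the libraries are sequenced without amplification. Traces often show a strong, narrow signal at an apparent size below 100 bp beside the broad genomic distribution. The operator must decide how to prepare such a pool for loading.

The standard response is to remove the signal as leftover adapter, although size alone cannot identify it. Amplified bean PstI libraries can carry a mitochondrial product near 90 bp, which needs Triton X-100 organelle depletion and two-step PCR at 72°C. These libraries never undergo PCR, so that product cannot form. Proceed normally.

1. Gel-select about 200 to 500 bp, because free adapters and their dimers are shorter.
2. Repeat the trace, because one cleanup may leave some behind.
3. Quantify by library qPCR, because only molecules with both adapters can be sequenced.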